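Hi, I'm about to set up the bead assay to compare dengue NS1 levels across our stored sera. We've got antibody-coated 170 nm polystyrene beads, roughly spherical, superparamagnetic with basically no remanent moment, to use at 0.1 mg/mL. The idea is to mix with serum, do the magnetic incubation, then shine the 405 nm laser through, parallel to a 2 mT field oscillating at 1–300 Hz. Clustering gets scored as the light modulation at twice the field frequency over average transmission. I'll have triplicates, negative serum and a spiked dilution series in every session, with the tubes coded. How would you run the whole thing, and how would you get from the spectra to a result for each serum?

NS1 bridges beads into elongated clusters, which align twice per field cycle and modulate the light. Could the readout field do that without NS1? Single beads that are nearly spherical barely change transmission when they turn. Temporary chains need attraction well above thermal energy, but at 2 mT it's roughly comparable or weaker even at contact, and your beads average roughly twenty diameters apart. With essentially no remanence either, that leaves only a small background, which your negative serum captures.

I'd thaw and clarify all sera alike, and keep serum fraction, bead concentration, temperature and timing fixed, with standards made in negative serum. Give every tube the same magnetic incubation, let unbound beads redisperse, then sweep 1–300 Hz, reading the coded triplicates in random order.

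Divide the second-harmonic signal by average transmission. Clusters rotate slowly, so expect their response at roughly a few to tens of hertz. Use the standards to choose the phase component and frequency window that best separate spiked from negative serum, and fix these before decoding.

For each session, subtract the negative signal, fit the rising part of the standard curve, and set detection at three standard deviations above the negatives. Run two dilutions per serum, since excess NS1 can saturate beads and reduce bridging. Then interpolate each triplicate mean, correct for dilution, and report the NS1 concentration with its spread, or as below detection.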